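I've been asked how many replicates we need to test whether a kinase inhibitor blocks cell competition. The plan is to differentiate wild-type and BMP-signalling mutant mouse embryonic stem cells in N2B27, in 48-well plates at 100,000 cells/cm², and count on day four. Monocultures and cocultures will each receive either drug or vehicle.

Ordinary drug toxicity is the obvious worry, but the treated monocultures will reveal that.

I'm less comfortable with so many cells drawing on one small supply. When a minor ingredient runs short, a process that depends on it fades and the cells seem incapable of it. The skin yeast Malassezia can look a poor pigment maker on one agar yet brown well on others, possibly because the first has no added sulfur.

My candidate ingredient is proline, and its role is something I have to know rather than deduce. It represses ATF4, the stress factor keeping these losers alive, so shortage spares them. Dense wells probably use it up. My vehicle cocultures could then show little killing, leaving a good inhibitor nothing to block, however many replicates I ran.

So the replicate number must wait for a density pilot. Elimination can be strongest in sparse cultures, though labs disagree and I need to see it in our lines. I'll seed 10,000, 20,000 and 40,000 total cells/cm² alongside the planned density, replacing a fixed volume of medium with 0.2 mM proline daily. Elimination is one minus the ratio of mutant expansion in coculture to that in density-matched monoculture. I'll choose the density giving the most elimination with healthy monocultures, then calculate replicates from the effect and scatter there.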